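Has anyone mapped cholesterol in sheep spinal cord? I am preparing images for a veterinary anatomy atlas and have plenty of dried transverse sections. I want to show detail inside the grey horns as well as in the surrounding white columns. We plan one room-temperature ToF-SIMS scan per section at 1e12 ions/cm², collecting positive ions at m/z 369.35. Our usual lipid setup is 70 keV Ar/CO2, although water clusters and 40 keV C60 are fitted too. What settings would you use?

Since you need the grey horns, start with water clusters. My advice comes from brain imaging, where the evidence is itself limited, so check it on your cord before committing the atlas sections.

Your usual beam is gentle, but a molecule only counts if it is both ejected and ionised. Ar/CO2 lacks the ionisation boost that water provides. In a single positive-mode scan of dried brain, it gives less m/z 369 than 40 keV C60, although C60 breaks up more molecules. You could end up with bright columns around an empty butterfly and mistake that for the true distribution. C60 is no guarantee either. Depending on the lab, it can be the brightest option or barely register grey matter, and the reason is unsettled.

Here is how I would proceed.

1. Tune the water beam to 0.20 eV/u. The number of molecules is beam energy / (target energy per mass × constituent mass), so at 70 keV you need 70,000 / (0.20 × 18), or around 20,000. For a fair comparison, set Ar/CO2 to 0.35 eV/u, which means around 5,000 constituents.

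2. Scan neighbouring spare sections with the three beams, all at 1e12 ions/cm².

3. Pick about five areas in the horns and five in the columns for each beam. Divide the counts by dose times area in cm², and average within each tissue type.

4. Judge mainly by the horns. Cholesterol should be visible across the whole section, and horns that appear with water but vanish with another beam indicate poor sensitivity or suppression.

5. Before your caption equates brightness with abundance, compare the white-to-grey ratio with independently measured concentrations. Favour water for that purpose, as it seems less subject to matrix effects.

Should you add negative-mode images at m/z 385.35, use water at 0.35 eV/u, or around 11,000 molecules. Good C60 performance in positive mode will not predict its performance there.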